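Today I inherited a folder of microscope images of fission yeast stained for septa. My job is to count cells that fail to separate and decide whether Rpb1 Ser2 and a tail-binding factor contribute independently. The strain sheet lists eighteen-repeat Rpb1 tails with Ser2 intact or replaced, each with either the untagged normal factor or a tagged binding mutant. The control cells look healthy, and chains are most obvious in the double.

Native Rpb1 has twenty-nine repeats, so those chained cells have a truncation on top of the two intended changes. Counting more images won't tell me whether the interaction needs that truncation. The healthy control is tempting, but missing repeats might matter only once both Ser2 and binding are compromised. Even identical Ser2 single mutants at the two lengths wouldn't settle it. I need the double at twenty-nine.

I'll order a full-length array substituted throughout, put it at rpb1, and image all eight combinations of length, site and factor. I also need the tagged normal factor with each array, since the tag itself could cause the apparent interaction.

If background is negligible, I'll take the single-mutant fractions a and b at each length and compare the double with a + b − ab for independence and max(a, b) for epistasis. My error bars will come from separate cultures.

Epistasis at twenty-nine would point to one pathway, however dramatic the short strain looks. Synergy at both lengths would make separate contributions more credible. Evidence for this reversal is sparse, so I won't assume either outcome.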